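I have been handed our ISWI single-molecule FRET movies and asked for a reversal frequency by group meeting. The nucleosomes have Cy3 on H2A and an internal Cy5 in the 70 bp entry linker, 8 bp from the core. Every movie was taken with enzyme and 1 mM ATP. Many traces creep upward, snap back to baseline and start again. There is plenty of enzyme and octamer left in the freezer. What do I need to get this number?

Counting drops would assume that each rise is translocation and each fall is the motor's own doing. But Cy5 is being pulled into the core, where it might obstruct sliding and let the DNA slip. Also, binding without ATP can produce roughly half the rise, just as many resets, and a convincingly slow climb. These movies cannot separate those possibilities.

1. The gel matters most. I will remodel this exact construct beside unlabelled and exit-labelled versions, with identical linkers and conditions, and run them on a native gel. I will compare product positions and the fraction shifted, meaning product intensity over total nucleosome intensity.

2. I will image four conditions: no enzyme, enzyme only, enzyme with a non-hydrolysable analogue, and enzyme with ATP. Staying within one octamer labelling class and discarding blinks and bleaches, I will compare peak heights and reset frequencies. Only the excess over the controls belongs to hydrolysis.

3. I will examine the falls. A sudden return to the starting level, especially a repeated one, favours slipping over travel past Cy3.

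4. If our construct slides poorly, I will report that DNA is drawn inward and that resets may be abortive attempts caused by the dye. I will claim neither bidirectionality nor processivity. If the controls aren't ready for the meeting, both caveats go on my slide.

5. For productive steps I will use an exit-side dye. The entry linker stays long, because a very short one may give only binding-sized changes.

6. I will swap the dye or its attachment and see whether sliding and resets change together. Simply moving it outward won't decide anything, since obstruction and continued travel both predict a similar peak arriving later.

The obstruction evidence rests on one enzyme and one label position, a steric cause is unproven, and other labs' findings are mixed, so I must check ours. If it slides normally and resets need ATP, real reversal or passage beyond Cy3 is back on the table.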